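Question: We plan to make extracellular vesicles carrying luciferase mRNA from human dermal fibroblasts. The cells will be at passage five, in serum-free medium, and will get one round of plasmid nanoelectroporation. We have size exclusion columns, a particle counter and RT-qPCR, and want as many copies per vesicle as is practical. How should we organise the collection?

Best answer: Your production run starts with a single jolt, so its output is unlikely to be constant. Whenever one process gets going quickly and another catches up, a late measurement blurs what distinguished the early hours. Immunologists meet this with T cell receptors: a strong and a weak one can give clearly different activation signals at four hours, yet look identical overnight because the marker reaches a plateau.

The mechanism differs for you, but particle output may similarly trail cargo output, so that a long collection buries good vesicles among poor ones. In nanoelectroporated adipose-derived stem cells, vesicle mRNA peaks at about 8 hours, as early as cellular mRNA. It then drops, while particle release peaks near 12 hours and cellular expression stays high. For fibroblasts this is only a suspicion, but don't build in a wait for export.

Run a pilot, collecting and replacing medium every 4 hours from poration to 32 hours, alongside untreated and buffer-porated cells. Count each fraction's purified particles, and quantify its DNase-treated RNA against synthetic standards. For each possible stopping time, divide cumulative copies by cumulative particles. Stop production runs where further intervals bring many particles but few copies.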